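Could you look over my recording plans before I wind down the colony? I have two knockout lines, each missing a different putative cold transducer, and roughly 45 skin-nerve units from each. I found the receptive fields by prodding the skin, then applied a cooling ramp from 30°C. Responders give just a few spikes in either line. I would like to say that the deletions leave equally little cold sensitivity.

Keep the colony for now. Your sample could miss powerful responders making up nearly 7% of fibers (3/45), even if they respond to prodding, and your lines might differ in exactly those.

Warm the bath to 33–35°C to expose thresholds near your old baseline. In both lines and controls, hover ice over the corium without touching it, screening at least 100 filaments apiece. Wherever firing starts briskly, isolate the unit, rewarm it and run your ramp. Report positives per filament tested separately, and take responder percentages only from mechanical sampling at that same baseline.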